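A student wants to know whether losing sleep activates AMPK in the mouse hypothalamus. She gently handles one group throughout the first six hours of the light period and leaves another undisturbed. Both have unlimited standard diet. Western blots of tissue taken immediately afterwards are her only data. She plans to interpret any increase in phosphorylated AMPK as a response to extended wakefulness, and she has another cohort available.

**1. What should she measure first, and why?**

She needs spillage-corrected intake and each animal's weight change from its own mean at collection time on two baseline days. AMPK responds to energy shortage, and mice treated this way can lose around 5% of their weight with food available. That may not happen everywhere, as laboratories disagree, so she must check locally.

**2. Suppose weight drops while intake is unchanged. Would pair-feeding help?**

It would not be enough, because the groups already eat alike. She should add mice fasted for those six hours but allowed to sleep, verify their sleep and comparable weight loss, and collect all groups together without refeeding. Activation shared with fasting may be metabolic. She could also prevent the loss with supplemental food, giving sleeping controls the same diet. Both weight matching and supplementation await validation.

**3. What if the handled mice eat more?**

Intake can more than double, and feeding itself alters signalling. She should match consumption or withhold food from both groups. She still needs the weights, because larger meals do not prove that energy needs were met.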